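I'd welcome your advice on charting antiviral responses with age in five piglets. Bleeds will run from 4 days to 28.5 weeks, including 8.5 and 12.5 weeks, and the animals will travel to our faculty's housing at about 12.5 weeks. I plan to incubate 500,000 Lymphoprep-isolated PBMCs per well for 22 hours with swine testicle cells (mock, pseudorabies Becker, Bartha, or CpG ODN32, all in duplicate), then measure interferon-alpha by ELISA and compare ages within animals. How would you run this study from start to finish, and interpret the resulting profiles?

Interferon-alpha in this assay comes mainly from plasmacytoid dendritic cells sensing viral or CpG DNA, so output reflects both their frequency and their responsiveness.

Could the move create a rise at 12.5 weeks? Transport stress generally lasts days, and cortisol tends to suppress this response, so a spurious boost is unlikely. Take that bleed before loading, and transport cannot affect it.

Bleed at a consistent time of day, record weaning, vaccination and illness, and isolate PBMCs promptly. Keep the testicle cell passage range, virus stocks, infection conditions and CpG lot constant. Freeze the 22-hour supernatants, then assay each pig's series together, diluted into the standard range. Average duplicates, plot each animal, and compare log concentrations by repeated-measures analysis, with five as your sample size.

Expect little from mock wells and generally more from Bartha than Becker. Parallel changes with CpG and virus indicate altered overall capacity, whereas divergence suggests stimulus-specific changes. Shifts shared across piglets can reasonably be read as age-related changes in output per 500,000 PBMCs.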